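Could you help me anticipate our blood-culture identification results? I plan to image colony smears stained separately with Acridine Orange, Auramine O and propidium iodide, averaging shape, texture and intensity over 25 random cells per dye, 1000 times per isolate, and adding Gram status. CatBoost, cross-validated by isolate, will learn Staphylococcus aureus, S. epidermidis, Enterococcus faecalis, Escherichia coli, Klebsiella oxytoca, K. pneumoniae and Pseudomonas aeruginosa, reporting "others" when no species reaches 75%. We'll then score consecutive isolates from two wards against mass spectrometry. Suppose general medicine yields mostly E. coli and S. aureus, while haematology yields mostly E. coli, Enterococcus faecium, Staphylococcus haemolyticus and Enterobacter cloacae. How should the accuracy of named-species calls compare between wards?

Three of haematology's four main organisms are missing from your training set, and each has a close look-alike within it. That would matter little if the 75% rule reliably sent them to "others", but CatBoost divides its probability among the seven species it knows. An unfamiliar organism can score highly just by resembling one much more than the other six. These general stains and Gram status offer little to separate close relatives, and averaging cells reduces noise without flagging novelty.

I would therefore expect named-species calls to be substantially less accurate in haematology. E. faecium will probably often be called E. faecalis, S. haemolyticus another Staphylococcus, and E. cloacae a Klebsiella or E. coli. Some will be rejected, but every one that gets a name will be wrong. General medicine should stay nearer your cross-validated performance, which only tests familiar species.

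Add those three species to training, and test rejection by holding out whole species. For each ward, report the fraction of isolates named and the fraction of those names that are correct.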